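Endosomes carrying the enzyme IRAP can almost vanish when immune cells are depleted of Sec22b, possibly through misrouting, while common organelle markers look normal. The depletion is meant to block delivery from the endoplasmic reticulum. Since losing IRAP alone impairs antigen presentation, that route may be blamed for damage done elsewhere by the same intervention.

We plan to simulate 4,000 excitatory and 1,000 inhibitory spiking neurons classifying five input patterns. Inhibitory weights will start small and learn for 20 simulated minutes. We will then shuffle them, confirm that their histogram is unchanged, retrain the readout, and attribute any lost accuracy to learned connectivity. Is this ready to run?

Here too, a reassuring check could hide a second casualty, whose loss would be charged to the first.

| Cells | Network |
|---|---|
| Sec22b depletion | Shuffling |
| Delivery route | Learned structure |
| IRAP endosomes | Inhibition suited to each neuron's drive |
| Normal markers | Unchanged histogram |

Under-inhibited neurons probably destabilise firing, so the plan risks overstating what structure contributes.

Even a collapse would not show that the improvement required learned connectivity. Before running, add a never-trained control at the trained network's final excitation/inhibition balance, since this can recover almost the whole gain. Draw from the initial distribution, because sampling learned weights essentially repeats the shuffle. Rescale inhibition, turn plasticity off, and compare firing rates, irregularity and correlations, adjusting inhibition if they differ. Retrain the readout, and credit structure only with the trained network's remaining advantage.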